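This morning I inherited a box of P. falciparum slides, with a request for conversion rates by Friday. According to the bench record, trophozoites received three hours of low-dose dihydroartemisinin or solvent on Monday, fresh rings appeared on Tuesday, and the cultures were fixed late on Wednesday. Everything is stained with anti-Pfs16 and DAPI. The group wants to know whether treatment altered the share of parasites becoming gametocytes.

My first thought is to check which generation is on the glass. If these were drug-pulsed rings stained before reinvasion, I would want morphology or another reporter behind any increase, since Pfs16 can then rise without further sexual development. But Tuesday's fresh rings tell me that I am looking at the offspring of the treated parasites. Pfs16 is a reasonable readout in that following cycle. I will count as usual, take positive parasites as a percentage of all parasites, and send the group treated-to-solvent ratios labelled as next-cycle conversion.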